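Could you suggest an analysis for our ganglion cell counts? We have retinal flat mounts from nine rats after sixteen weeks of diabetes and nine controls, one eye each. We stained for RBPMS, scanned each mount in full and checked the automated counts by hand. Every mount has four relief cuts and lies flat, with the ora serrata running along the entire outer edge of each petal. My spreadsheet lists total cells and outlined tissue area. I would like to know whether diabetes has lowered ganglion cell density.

You can compare whole-mount densities directly. That comparison becomes misleading when dissection removes different amounts of the cell-poor periphery, because a trimmed retina appears denser while yielding fewer cells. One then has to measure a region, aligned on the optic disc, that survives in every mount. Your petals all end at the ora serrata, which is the retina's natural boundary, so your outlines already enclose the same anatomy.

1. Make sure the outlined areas exclude the empty space in the relief cuts and use the same spatial scale.
2. Divide each retina's count by its tissue area to obtain cells per square millimeter.
3. Plot the eighteen values by group. Compare the means with Welch's t-test, and report the difference with its 95% confidence interval. The rat is the experimental unit.
4. Present total counts and areas alongside the densities. Eye growth or shrinkage during processing can change density without changing cell number, and with complete retinas the totals tell you directly whether the diabetic animals have fewer labeled cells.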